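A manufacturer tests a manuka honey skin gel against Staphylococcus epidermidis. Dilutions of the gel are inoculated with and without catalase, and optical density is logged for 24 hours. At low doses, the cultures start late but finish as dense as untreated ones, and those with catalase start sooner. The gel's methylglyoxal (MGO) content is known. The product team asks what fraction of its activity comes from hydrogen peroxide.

Since the gel mainly lengthens lag, its effect is a time. Define D as the time to reach 10% of the untreated maximum blank-corrected density, minus that time in broth with the same catalase treatment. Exclude wells that never cross.

Suppose that delays from peroxide (H), MGO (M) and everything else (S) add:

D(gel) = H + M + S.

Catalase removes H, but it can also remove a portion, R, of the MGO delay, for reasons still unproven:

D(gel + catalase) = M − R + S.

The difference is therefore P = H + R. Reading P as peroxide silently assumes that R is zero.

To find R, we need wells where H is zero. Make artificial honey matching the gel's MGO content, dilute it identically, and grow cultures with and without catalase:

R = D(MGO) − D(MGO + catalase).

Then H is approximately P − R. Additivity and similar MGO behavior in both materials are unvalidated assumptions, so report a rough share between (P − R)/D(gel) and P/D(gel), and check it against a direct peroxide assay. If P and R agree within replicate error, peroxide's contribution remains unshown.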